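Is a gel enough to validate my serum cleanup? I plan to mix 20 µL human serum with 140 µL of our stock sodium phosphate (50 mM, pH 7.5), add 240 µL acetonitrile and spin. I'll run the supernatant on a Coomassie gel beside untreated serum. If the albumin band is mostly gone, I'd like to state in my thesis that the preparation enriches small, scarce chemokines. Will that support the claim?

No. The gel shows albumin removal, but serum chemokines are far too scarce to appear on it, and your buffer puts them at risk. In serum diluted twentyfold with that phosphate buffer and solvent, small markers drop out at lower acetonitrile percentages than they do with water. You lose the 60–65% window where water keeps most of them dissolved while most abundant protein precipitates. PBS does the same. Salt might be responsible, though so might phosphate itself or pH.

Use 140 µL water with your existing serum and solvent volumes. Leave the mixture for an hour at 20 °C, then spin for 10 minutes at 12,000 × g.

To support enrichment, add intact chemokines to the serum first and process it three ways: with water, your phosphate and 140 mM NaCl. Dry both fractions from each tube, redissolve them in identical buffer, and assay albumin and each chemokine specifically. Should every diluent lose a chemokine, try 45–70% acetonitrile in water. Claim enrichment for those that you recover in an albumin-depleted supernatant.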